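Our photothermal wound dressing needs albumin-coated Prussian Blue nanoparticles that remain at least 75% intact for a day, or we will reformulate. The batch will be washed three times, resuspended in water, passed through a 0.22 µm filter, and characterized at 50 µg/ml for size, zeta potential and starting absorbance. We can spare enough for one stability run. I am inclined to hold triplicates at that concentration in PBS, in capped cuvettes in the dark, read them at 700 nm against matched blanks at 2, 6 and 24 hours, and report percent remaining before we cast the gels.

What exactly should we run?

Absorbance at 700 nm is a sensible measure here, since the band fades as the Prussian Blue lattice breaks down and is closely tied to the heating you need. Losses during washing and filtration precede the starting measurement, so they cannot masquerade as decay. Caps deal with evaporation, and ordinary mixing before reading deals with settling.

My concern is that a pass in PBS, presumably at room temperature, would say little about a day on a wound. Prussian Blue is attacked by hydroxide, and its breakdown is helped along by warmth and by substances that bind iron. PBS supplies a mildly alkaline pH and phosphate, but exudate also brings citrate, transferrin and other proteins, at close to body temperature. An albumin coat is unlikely to exclude small ions, and a hydrated gel will admit them too. I cannot predict the size of the difference, but it could plausibly carry a batch across your 75% line, and you would cast gels from particles that fade in use. With only one run available, I would spend it on the conditions closer to the wound.

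Keep the triplicates at 50 µg/ml, capped and dark, but replace the PBS with a simple simulated exudate, equal parts sterile fetal bovine serum and PBS at pH 7.4, and hold them at 37 °C. The matched blanks are the same fluid incubated alongside. Take time zero immediately after dilution into that fluid, then read at 2, 6 and 24 hours, inverting gently each time, and express each blank-corrected value as a percentage of that cuvette's own start. Cast the gels if all three retain at least 75% at 24 hours, and otherwise reformulate.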